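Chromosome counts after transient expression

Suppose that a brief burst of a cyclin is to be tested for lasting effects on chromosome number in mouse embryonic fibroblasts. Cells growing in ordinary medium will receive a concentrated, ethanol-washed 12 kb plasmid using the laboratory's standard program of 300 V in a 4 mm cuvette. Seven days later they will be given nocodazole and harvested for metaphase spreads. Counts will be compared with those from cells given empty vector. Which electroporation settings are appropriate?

Use the standard 300 V program for both plasmids. Most untreated fibroblasts tolerate this pulse when the DNA is concentrated and ethanol-washed.

A different setting deserves consideration when nocodazole comes before the pulse. In at least one mouse embryonic fibroblast line, cells that have spent the night in the drug mostly die on receiving a large plasmid at 300 V in a 4 mm cuvette, while most survive 250 V. That outcome varies among laboratories. Anyone who pretreats should therefore start at about 83% of the customary voltage, compare it with the full voltage, and retain whichever leaves more live transfected cells.

Here the order of events settles the matter. The cells are drug-free when pulsed, and they first meet nocodazole a week later, when it serves only to collect metaphases. It cannot affect their survival of a pulse given seven days earlier, so an extra voltage comparison would answer no question raised by this design.

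Electroporate both groups at 300 V, grow them in parallel, and prepare the spreads on day seven.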